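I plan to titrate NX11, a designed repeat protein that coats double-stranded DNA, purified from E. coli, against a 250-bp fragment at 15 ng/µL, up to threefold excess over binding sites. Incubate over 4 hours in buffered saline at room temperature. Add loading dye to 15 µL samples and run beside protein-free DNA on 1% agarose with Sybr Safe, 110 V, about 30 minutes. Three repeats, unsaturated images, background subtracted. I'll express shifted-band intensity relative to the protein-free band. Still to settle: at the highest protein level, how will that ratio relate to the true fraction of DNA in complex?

Sybr Safe becomes brightly fluorescent when it binds DNA, which requires access to the helix and, for intercalation, room for it to lengthen and unwind. Band intensity therefore measures bound dye. Comparing a shifted band with naked DNA assumes that both take up the same amount per base pair.

Will that hold for coated DNA? A protein occupying one short site would leave most of the 250 bp available, but NX11 covers the length of the fragment. The DNA is roughly 23 µM in base pairs, so a threefold excess over sites should approach saturation unless affinity is weak. The coat also forms before the DNA meets the dye, and any complex that survives as a shifted band is still carrying its protein. Only the shifted band suffers this loss of staining, so the reference lane, background subtraction and repeats cannot correct it.

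At the highest protein level, the ratio will probably underestimate the true fraction in complex, possibly severely. The shifted band could be faint even with essentially all the DNA bound, although I cannot predict the size of the shortfall.

I will instead estimate the bound fraction as one minus the free-band intensity divided by the protein-free control. Running a matched aliquot treated with SDS and proteinase K should restore the full naked-DNA band and exclude degradation. For direct quantification of the complex, I will use end-labelled DNA.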